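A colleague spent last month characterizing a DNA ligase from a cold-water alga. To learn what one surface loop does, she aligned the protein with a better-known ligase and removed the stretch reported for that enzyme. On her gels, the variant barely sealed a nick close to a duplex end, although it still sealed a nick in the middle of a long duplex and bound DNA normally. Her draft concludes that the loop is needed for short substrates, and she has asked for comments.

This draft may credit an entire loop with the work of one amino acid. Annotated loops sometimes include ordered hinge residues that hold the substrate in place, so a copied deletion can remove a DNA contact along with the flexible body.

Her controls leave both explanations open. An enzyme can bind normally yet align the reacting ends poorly. A long duplex may also tolerate one lost contact that a short substrate cannot do without. I would ask for the following work, with the constructs made together.

1. Locate both deletion endpoints on a DNA-bound structure of this ligase or a homolog, and mark nearby residues that touch DNA. If no structure is suitable, suspect conserved edge residues, especially arginine and lysine.
2. Delete only the disordered, variable interior, retaining everything marked. This becomes the main test of the loop.
3. Take the existing deletion and restore just the suspect boundary residue. If none stands out, shorten the deletion from each end in separate constructs.
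4. Replace each suspect with alanine in the full-length ligase.
5. Titrate every protein, including wild type, across about a thousandfold range on the short substrate. Record how much enzyme seals the same fraction of nicks in the same time, since one concentration can conceal large differences.

If the interior deletion and the add-back work while the alanine mutant is impaired, she should attribute the defect to the hinge and call the body dispensable in this assay. If a folded protein with both hinges intact remains impaired, the body probably contributes. She should then mutate its conserved residues in combination, because they may cover for one another.

Direct evidence for rescue by one residue is narrow, and some loop bodies do matter, so her conclusion could still stand. These comparisons will test it, and they need repeating for any other activity she discusses.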